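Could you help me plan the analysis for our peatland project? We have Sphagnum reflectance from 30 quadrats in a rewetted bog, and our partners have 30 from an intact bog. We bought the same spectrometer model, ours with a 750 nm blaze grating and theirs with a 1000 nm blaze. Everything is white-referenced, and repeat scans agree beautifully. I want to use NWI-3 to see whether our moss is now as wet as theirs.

Ordinarily you would test the difference between bog means, but that difference also contains any disagreement between the gratings. Silicon detectors are weak at 970 nm, where stray light and leftover dark signal may leave errors that a panel cannot cancel. Repeat scans would share that bias. There is too little evidence to predict its sign or size.

Start by meeting your partners at one bog. Aim both instruments simultaneously at the same moss, covering soaked through dry patches, with a shared panel and matching height, footprint, and smoothing. Reserve some patches, preferably from a second day, for validation.

Compute (R970 − R880)/(R970 + R880) for each reading, and graph yours minus theirs against the pair average. Given a level pattern, add the average difference to their survey. Given a trend, rescale it with Deming regression. The reserved patches should then disagree by about zero on average.

Accept a gap between bogs only if it exceeds sampling and calibration uncertainty combined. If you cannot meet, report that bog and instrument are confounded, and compare moss water by weighing and drying samples.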